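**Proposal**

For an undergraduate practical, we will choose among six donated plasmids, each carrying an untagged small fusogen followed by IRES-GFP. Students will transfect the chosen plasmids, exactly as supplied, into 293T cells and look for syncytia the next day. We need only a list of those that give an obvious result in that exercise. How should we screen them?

**Review**

Testing activities of unknown strength through a reporter construct usually makes me cautious, because the construct may conceal the weaker ones. A downstream IRES-GFP can, by an unknown mechanism, leave a functional fusogen without syncytia in green cells. Statements about a protein's ability therefore need the untagged ORF expressed alone.

That concealment may well occur among your six, but it misleads only if a plasmid's failure is attributed to its protein. You are choosing plasmids, to be used as they stand. One that fails because of its cassette would fail for the students too, and is rightly rejected.

Screen the donated stocks directly, with no recloning. Use the class's cells, reagent and overnight timing, include empty vector and a known fusogen, and keep the plasmids that reliably give conspicuous syncytia.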